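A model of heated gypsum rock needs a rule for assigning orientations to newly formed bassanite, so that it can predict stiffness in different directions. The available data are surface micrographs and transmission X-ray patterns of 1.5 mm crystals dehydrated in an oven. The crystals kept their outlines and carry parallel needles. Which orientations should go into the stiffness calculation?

Dehydration releases water throughout a crystal. Surface water escapes, leaving aligned needles. Interior water apparently remains despite ventilation, dissolving gypsum and precipitating unaligned bassanite. Since the interior dominates a millimetre crystal, model its product as essentially random, confirming this with X-ray pole figures.

Shorter escape paths should preserve orientation. Therefore, grind gypsum below 35 µm before heating for one hour at 130 °C, then look for single-crystal bassanite spots using brief electron diffraction. Reserve inherited orientation for surfaces and freely venting fine grains. The crossover size is unknown and requires a thickness series.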